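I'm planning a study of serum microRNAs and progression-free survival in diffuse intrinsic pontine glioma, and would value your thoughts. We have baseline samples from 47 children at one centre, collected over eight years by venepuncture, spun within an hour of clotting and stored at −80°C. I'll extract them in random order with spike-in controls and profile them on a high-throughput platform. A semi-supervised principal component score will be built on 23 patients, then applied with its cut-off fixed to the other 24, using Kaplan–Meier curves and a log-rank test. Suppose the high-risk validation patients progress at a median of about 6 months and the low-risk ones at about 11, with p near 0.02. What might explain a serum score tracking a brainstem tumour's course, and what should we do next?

Let's follow the blood from needle to freezer. A difficult draw can rupture red cells, releasing miR-451a and miR-16, and spike-ins won't reveal that because they only track processing. But to create our result, haemolysis would have to dominate the score and track progression in both patient sets. With venepuncture and prompt spinning at one centre, we would mostly expect sporadic noise that weakens the association. Absorbance at 414 nm and the miR-451a to miR-23a comparison give us an easy check.

Clotting releases platelet microRNAs, but all our samples undergo it with similar timing. Then we have eight years of storage. Serum microRNAs are fairly stable at −80°C, so we would need both substantial drift and a change in outcomes over that period, which is unlikely in this disease. Random extraction order also keeps batches from systematically following outcome.

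So we can read this as a promising prognostic association, tested fairly in held-out patients, although 24 children give an imprecise effect size. The tumour could contribute vesicles or protein-bound microRNAs, but with its largely intact blood–brain barrier, much of the signal may reflect the host's inflammatory or stress response, including dexamethasone given to sicker children. Next, we should lock the score, confirm its main microRNAs by RT-qPCR, and test it at another centre, asking whether it adds to age, symptom duration, tumour volume, histone mutation status and steroid use. Serial samples through radiotherapy and progression would help show whether it follows tumour burden.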